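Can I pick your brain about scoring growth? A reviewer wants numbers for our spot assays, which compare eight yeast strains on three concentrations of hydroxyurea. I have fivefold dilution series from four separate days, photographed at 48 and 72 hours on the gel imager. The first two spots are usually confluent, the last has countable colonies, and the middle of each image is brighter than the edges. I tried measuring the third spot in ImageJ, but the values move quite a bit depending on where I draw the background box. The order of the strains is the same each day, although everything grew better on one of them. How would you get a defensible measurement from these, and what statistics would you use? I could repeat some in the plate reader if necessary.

Your existing images are probably enough.

- Correct the lighting by dividing by a blurred image of a blank plate, then measure identical circles, subtracting the median of a surrounding ring.
- Use one timepoint, probably 48 hours, and one unsaturated dilution throughout. Divide each strain by its own no-drug value, if available.
- Analyze log values by ANOVA with strain, dose and their interaction, with day as a block to absorb the better day. Use Dunnett's comparisons against wild type, and plot all four days (n = 4) with confidence intervals.

Last-spot counts provide a check on survival, but miss slow growth. If the strains always occupied the same positions, repeat the key comparisons with shuffled positions, or in the plate reader using area under the curve on three days.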